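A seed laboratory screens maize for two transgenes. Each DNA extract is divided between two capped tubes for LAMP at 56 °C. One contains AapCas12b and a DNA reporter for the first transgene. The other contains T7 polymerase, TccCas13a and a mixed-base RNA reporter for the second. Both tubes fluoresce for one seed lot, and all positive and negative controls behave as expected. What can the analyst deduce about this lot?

Fluorescence comes from reporter cleavage, so:

RNA signal = background + Cas13a contribution + Cas12b contribution.

The last term can arise in a shared tube because activated AapCas12b can cut mixed-base RNA, although it spares poly(U). Findings on such interference vary, so shared reactions need checking with the Cas12b target alone.

Here the RNA reporter's tube contains no Cas12b, making that term zero. Therefore:

Cas13a contribution = RNA signal − background.

Subtract each tube's matching no-target reading and apply the usual thresholds. If both pass, report both transgenes.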